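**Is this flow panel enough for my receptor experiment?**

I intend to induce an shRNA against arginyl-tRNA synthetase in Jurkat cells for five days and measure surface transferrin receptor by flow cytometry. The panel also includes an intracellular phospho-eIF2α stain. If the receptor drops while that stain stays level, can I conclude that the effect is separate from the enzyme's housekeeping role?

Your fluorescence comes from antibody bound to one regulatory site, whose phosphorylation can stay level while protein output plunges. Sustained glutaminyl-tRNA synthetase knockdown does this in U2OS cells, cutting synthesis by roughly 70%. Your system could be another such case.

Pulse with [³⁵S]methionine/cysteine for two hours in complete medium. Compare acid-precipitable counts per cell with an induced non-targeting hairpin, subtracting cycloheximide-blocked background from both. If synthesis is down, one useful test is whether five days of equally strong translation inhibition also lowers the receptor. Add the pulse to your day-five harvest.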